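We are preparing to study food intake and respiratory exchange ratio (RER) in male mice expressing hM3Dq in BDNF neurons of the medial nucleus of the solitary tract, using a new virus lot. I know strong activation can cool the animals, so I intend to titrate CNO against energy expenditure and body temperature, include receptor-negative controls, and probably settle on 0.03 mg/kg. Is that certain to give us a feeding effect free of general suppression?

Go ahead with the titration, and let your own recordings choose the dose. In males housed at 22 °C, activating these neurons with 0.03 mg/kg reduces intake and RER with no detectable overall change in expenditure or temperature, whereas doses approaching 1 mg/kg lower all four. Your expectation is sound, although a new virus lot may change expression, so neither that number nor a clean separation is guaranteed.

Here is how I would proceed.

1. Arrange to record intake, RER, expenditure and body temperature together, at the housing temperature you will use for the main experiment. Intake and RER alone will not reveal suppression.

2. Compare saline with 0.03, 0.1, 0.3 and 1 mg/kg CNO, injected intraperitoneally at the same time of day.

3. Put receptor-negative littermates through the entire series. If both groups are suppressed to a similar degree, that points to CNO itself. If only the hM3Dq mice are, it points to the targeted neurons.

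4. Examine the time courses, particularly the first few hours. A daily average can conceal a short dip.

5. Select a dose that changes feeding while leaving both expenditure and temperature normal. This choice matters most. Expect a smaller but still clear RER fall, and resist raising the dose to get a more striking figure.

6. Interpret what remains. An effect that persists without suppression does not require suppression. Eating less lowers RER too, so a remaining RER fall does not alone demonstrate direct control of fuel use. If the effects disappear at the same doses as the suppression, titration has not separated them.

If you find an effective dose that spares both measures, run the main experiment there. Otherwise, report the intake and RER changes together with the falls in expenditure and temperature.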